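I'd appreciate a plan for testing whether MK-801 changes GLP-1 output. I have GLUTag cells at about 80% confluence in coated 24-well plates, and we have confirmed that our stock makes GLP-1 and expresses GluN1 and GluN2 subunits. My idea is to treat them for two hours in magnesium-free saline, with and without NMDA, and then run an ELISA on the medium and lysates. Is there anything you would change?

Go ahead with the magnesium-free saline. That buffer is a concern for established primary gut crypts, which can detach rapidly in it and give misleading secretion percentages. You are using GLUTag cells, which keep normal viability and basal secretion without Mg²⁺. You therefore need no magnesium titration, and adding it back would only block the channels you want to study.

1. Make the buffer from 138 mM NaCl, 4.5 mM KCl, 4.2 mM NaHCO₃, 1.2 mM NaH₂PO₄, 2.6 mM CaCl₂ and 10 mM HEPES, adjusted to pH 7.4. Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Assign replicate wells to vehicle, NMDA, MK-801 and both drugs together. Include forskolin/IBMX to show that the cells can respond, and keep solvent concentrations equal across the plate.

3. On the first run, duplicate those conditions with 300 µM supplemental glycine. An antagonist effect may be visible at the higher level yet missed with only 10 µM.

4. Rinse away the growth medium gently, add the treatments and incubate for two hours at 37 °C. Give the wells your usual look under the microscope before collecting anything.

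5. Transfer the medium to cold tubes, spin out any stray cells and keep the supernatant. Lyse the cells in each well and assay both fractions.

6. Convert concentrations to amounts, then express release as 100 × supernatant / (supernatant + lysate). Confirm that total hormone is comparable between treatments, and repeat on independent passages.

7. Compare each treatment with its glycine-matched control using a two-sided analysis, because blocking these receptors can increase GLP-1 release in this line. If you see an effect, use GluN1 knockdown to check that it depends on the receptor.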